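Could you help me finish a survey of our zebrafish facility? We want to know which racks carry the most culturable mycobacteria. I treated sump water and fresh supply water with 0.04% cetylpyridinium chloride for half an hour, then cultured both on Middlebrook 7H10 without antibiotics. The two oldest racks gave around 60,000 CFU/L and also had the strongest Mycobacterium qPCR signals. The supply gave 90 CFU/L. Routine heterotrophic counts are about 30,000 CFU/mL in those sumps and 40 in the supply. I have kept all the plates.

Counts like these arise from everything that survives the disinfectant and grows on the agar. Cetylpyridinium chloride reduces other bacteria without eliminating them. Clean water leaves few survivors, so most colonies are usually mycobacteria. A crowded sump can leave so many that mycobacteria make up less than a tenth of the plate.

Your heterotrophic counts point to that risk. The qPCR offers no reassurance about the colonies, since a rack can be rich in both groups. I would proceed as follows.

1. Subculture a random tenth or more of the colonies from every sample. Keep picking if mycobacteria are rare, because finding none in 30 still allows about 10%.

2. Identify the isolates by MALDI-TOF after bead beating, using a mycobacterial library and a known mycobacterium as a control.

3. Keep separate totals for mycobacteria, other organisms, unidentified isolates and picks that never regrew. Resolve the unidentified ones by sequencing or acid-fast staining.

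4. Multiply each presumptive CFU/L by the number of mycobacterial isolates divided by the number analyzed from that same sample. This matters most, as it can lower a count tenfold or more. Never apply the supply water's fraction to a sump.

5. Resample the crowded racks, repeating the heterotrophic counts. Plate several volumes to obtain 1–300 colonies, and add an antibiotic-containing selective medium whose recovery you have checked.

6. Reorder the racks, showing presumptive counts, adjusted counts, numbers analyzed and qPCR together. Until then, tell the facility staff that the sump colonies may be mostly other organisms.

Do not clear a rack with a small adjusted count and strong qPCR. Mark its culture as compromised, because competitors can conceal mycobacteria and the treatment kills some, while qPCR also registers dead cells. These expectations come from drinking water, so your own identifications must show how well they carry over to aquaria.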